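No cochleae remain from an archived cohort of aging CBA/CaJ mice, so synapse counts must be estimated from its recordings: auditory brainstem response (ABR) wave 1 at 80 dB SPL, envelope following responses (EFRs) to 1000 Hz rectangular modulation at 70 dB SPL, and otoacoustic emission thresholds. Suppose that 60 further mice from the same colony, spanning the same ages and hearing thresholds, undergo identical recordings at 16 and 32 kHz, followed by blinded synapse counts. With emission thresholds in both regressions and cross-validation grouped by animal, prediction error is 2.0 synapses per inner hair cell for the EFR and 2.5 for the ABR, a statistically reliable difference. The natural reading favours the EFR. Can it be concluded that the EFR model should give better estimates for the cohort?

The first thing I'd wonder is whether the EFR wins just by tracking outer hair cell loss, which accompanies synapse loss with age. But emission thresholds are in both regressions, and the outcome is error against actual counts. Even if the EFR exploits some remaining hair cell information, that should help equally in an archive with the same ages and thresholds.

Could the validation flatter it? The 16 and 32 kHz measurements from one mouse are correlated, but grouping by animal keeps them from straddling the training and test sets. The counts are blinded, and the difference is statistically reliable.

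Then there are the unequal levels. At 70 dB SPL, the EFR could approach the noise floor in old mice that still give a usable ABR at 80. That would matter if the archive were deafer than the calibration group, but they span the same thresholds, so that weakness is already represented in the error of 2.0. Likewise, either stimulus may recruit fibres away from the counted cochlear region, but any resulting penalty is included in its score. The levels would complicate a claim that EFRs are inherently superior, whereas you only need to choose between these particular recordings.

That leaves transfer to the archive. A response at 1000 Hz depends on neural synchrony and recording conditions, so a different strain, anaesthetic or electrode placement could shift the calibration. Here the colony is the same and the recordings are identical, and every predictor the model needs is available for the archived animals.

So yes, the EFR model should give better estimates on average, with an expected error about 20% lower, though that gain cannot be measured in the archive itself. I'd use the EFR model with emission thresholds, as validated.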